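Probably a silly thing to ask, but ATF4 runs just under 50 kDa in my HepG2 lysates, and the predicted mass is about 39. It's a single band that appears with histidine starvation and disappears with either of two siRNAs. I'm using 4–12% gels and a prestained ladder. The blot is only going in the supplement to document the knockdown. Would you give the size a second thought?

No, that's where ATF4 normally runs. It's routinely seen at about 45 to 50 kDa despite its predicted mass, and prestained ladders are only approximate anyway.

A single band that appears with histidine starvation and disappears with two independent siRNAs is much better evidence of identity than its size, so no further experiment is needed.

For the supplement, mark the ladder positions, show the loading control and keep the uncropped scan, since many journals ask for it. A line in the legend such as "ATF4 migrates just below 50 kDa (predicted mass 39 kDa)" will cover it.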